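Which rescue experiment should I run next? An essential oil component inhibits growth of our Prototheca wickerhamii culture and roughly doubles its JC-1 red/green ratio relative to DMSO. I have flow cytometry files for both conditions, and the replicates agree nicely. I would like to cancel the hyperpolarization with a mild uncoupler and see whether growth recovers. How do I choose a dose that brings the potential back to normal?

Hold off on the rescue, because you have not yet shown that there is hyperpolarization to cancel. In *P. wickerhamii*, the uncoupler CCCP can raise the JC-1 ratio even though it should dissipate the potential. You could be adding an uncoupler to cells that are already depolarized, and agreement among replicates would never reveal it. Evidence for this reversal is thin and its cause is unknown, so check your own cells with these general precautions.

1. Stain DMSO, oil-treated and CCCP-treated cells together under identical conditions, ideally with several CCCP concentrations. Include treated cells without dye for background.
2. Subtract background, calculate R = red/green, and obtain F = R(treated)/R(DMSO) for every replicate, including CCCP. Look at each channel separately too.
3. Let CCCP decide what you can say. An F clearly below 1 provisionally supports your reading. If it is near or above 1, assign no direction. Do not flip the scale, since the dye may not be following potential at all.
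4. At the same dose and time, test separate aliquots with propidium iodide for membrane integrity and DCFH-DA for oxidation. More oxidation makes mitochondrial involvement more plausible, but permeabilization could itself alter staining.
5. Get electron microscopy if you can, as mitochondria can be damaged without a clear ratio change.
6. Confirm direction with another potential-sensitive probe that passes its own uncoupler control. Neither oxidation nor images can provide that.

Design the rescue only if that probe shows a rise, and use it to choose the dose. For now, report that the ratio roughly doubled in an unvalidated assay that has behaved paradoxically in this species. If CCCP also raises it, you have at most a possible mitochondrial perturbation of unknown direction.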